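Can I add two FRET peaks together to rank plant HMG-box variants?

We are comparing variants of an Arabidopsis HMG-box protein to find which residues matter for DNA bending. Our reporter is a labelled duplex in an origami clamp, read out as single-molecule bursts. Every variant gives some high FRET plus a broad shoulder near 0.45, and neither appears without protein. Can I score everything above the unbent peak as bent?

**Best answer:** That score could make your weakest variants look much better than they are. If a share m of events is background, it raises the true bent fraction f by m(1 − f). With a tenth as background, 5% bending would read as nearly 15%.

Protein and origami together can generate mid-FRET density that your blank would never show. So run each variant on the bare labelled duplex, with its own blank, keeping solution conditions and burst criteria unchanged. This also locates each bent peak, which matters because a variant could really bend to 0.45. Then try several forces, a severed spring and another sequence.

If the shoulder occurs only on origami and persists through all of those, give it a Gaussian of constant area, estimated from your best-separated normalised histograms. Fit the unbent and bent peaks alongside it and rank by A_bent/(A_bent + A_unbent). The assignment rests on controls, with no known mechanism, so report them, check residuals and see whether other plausible areas change the ranking.

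If the shoulder survives without origami or trends with force or variant, keep its area adjustable and explore dye effects, partial bending or rapid switching.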